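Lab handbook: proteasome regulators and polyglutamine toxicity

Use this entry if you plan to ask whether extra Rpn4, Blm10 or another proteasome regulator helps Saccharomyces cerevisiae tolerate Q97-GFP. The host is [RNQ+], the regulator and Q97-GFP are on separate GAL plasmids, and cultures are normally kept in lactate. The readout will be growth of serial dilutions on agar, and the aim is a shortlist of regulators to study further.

Induce the cultures overnight in galactose before spotting, and treat the empty vector exactly the same way. When a suppressor and Q97 first meet galactose on the plate, even Hsp104 gives only scattered colonies. After preculture, rescue is uniform and inactive candidates remain inhibited.

1. Prepare all transformants freshly from a single [RNQ+] stock, including vector and Hsp104 controls. Cells lacking Rnq1 aggregates resist Q97 better, so strain history can be mistaken for protection.
2. Grow at 30°C in selective minimal medium with 0.67% yeast nitrogen base and 2% lactate. This maintains the plasmids without inducing them.
3. Transfer a portion of each culture to 2% galactose for one night, keeping the rest in lactate. Do not passage for days, as galactose growth raises soluble Rnq1 even in wild-type yeast.
4. Match densities and spot tenfold dilutions on galactose and glucose. The glucose plate reveals unequal loading.
5. Call a hit when preinduced spots outgrow the preinduced vector. On spots made directly from lactate, count colonies against the corresponding vector spots. These colonies arise only with certain genes, so discarding them as escapers loses real suppressors.
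6. Retransform each hit to show that rescue follows the plasmid, and verify Q97 expression, since cells that stop making it would also grow.

Before testing the whole set, run both routes with the controls and one regulator. Adopt preinduction if it alone gives uniform rescue and the vector stays inhibited, and omit it if direct rescue is already uniform. If the vector grows, examine Q97 expression and Rnq1 state. If Hsp104 fails by both routes, examine its expression and the induction time. When there is no time for this pilot, preinduce every culture overnight.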